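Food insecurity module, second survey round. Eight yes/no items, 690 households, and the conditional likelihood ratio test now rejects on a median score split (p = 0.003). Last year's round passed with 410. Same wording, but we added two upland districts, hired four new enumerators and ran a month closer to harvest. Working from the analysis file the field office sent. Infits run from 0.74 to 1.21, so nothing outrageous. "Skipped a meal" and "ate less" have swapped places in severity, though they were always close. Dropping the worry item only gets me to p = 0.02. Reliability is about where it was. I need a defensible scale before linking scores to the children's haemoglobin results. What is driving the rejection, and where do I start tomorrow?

My best bet is modest misfit in one or two items, introduced by the new enumerators or districts and easier to detect with 690 households. Your infits are within the usual 0.7 to 1.3, and close items swapping means little.

Start tomorrow by comparing the analysis file with the raw forms. Ask whether blanks or refusals became "no", anything was imputed, or interviewers stopped after early negatives. Each can distort fit. Filling many blanks with the household's likeliest answer, for example, makes patterns too predictable and can fail a sound scale. Restore all such cells to missing and refit.

Next, plot item severities for low against high scorers, with Wald tests. Then compare old and new enumerators within districts where possible, upland and original districts, and the two rounds in the original districts alone. An enumerator effect calls for back-checks, while a district effect calls for checking local interpretation and giving that item separate severities. A shift between rounds suggests season, so equate on the stable items. Also check residual correlations, particularly for the item at 0.74, and combine any clearly dependent pair into one three-level item.

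If severity differences stay below about 0.5 logits, keep all eight items, including worry, and report the rejection alongside those differences. Showing that the haemoglobin association holds under original and adjusted scoring is your best defence. Remember to correct haemoglobin for altitude, or the upland districts could mask the association.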